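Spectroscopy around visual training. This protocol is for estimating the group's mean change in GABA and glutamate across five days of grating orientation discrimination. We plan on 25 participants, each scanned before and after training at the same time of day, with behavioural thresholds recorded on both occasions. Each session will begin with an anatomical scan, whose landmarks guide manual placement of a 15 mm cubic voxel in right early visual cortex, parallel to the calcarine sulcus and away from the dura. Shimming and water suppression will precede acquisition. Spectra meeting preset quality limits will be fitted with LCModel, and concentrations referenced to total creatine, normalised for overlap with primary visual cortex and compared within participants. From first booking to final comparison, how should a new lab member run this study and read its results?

Spectroscopy averages metabolite signals over the whole voxel, and each participant serves as their own baseline. Repositioning will alter the tissue mixture slightly, but cerebrospinal fluid contributes almost no GABA, glutamate or creatine, so it largely cancels in the ratio. Grey and white matter do differ, but small landmark-guided placement errors should fall in either direction across 25 people, adding scatter without appreciably shifting the group mean.

Book both scans at the same time of day, on either side of the five training days, and record thresholds each time. Acquire the anatomical scan, place the voxel and save its position to guide the second visit. Shim, suppress water and collect spectra with identical settings. Fit them with LCModel, apply the preset quality limits, and calculate the creatine ratios and overlap normalisation.

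For participants with two acceptable spectra, subtract the first value from the second and report each metabolite's mean change with its 95% confidence interval, alongside the threshold change. An interval excluding zero indicates a change relative to creatine across training, while one spanning zero shows how large a change remains plausible.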